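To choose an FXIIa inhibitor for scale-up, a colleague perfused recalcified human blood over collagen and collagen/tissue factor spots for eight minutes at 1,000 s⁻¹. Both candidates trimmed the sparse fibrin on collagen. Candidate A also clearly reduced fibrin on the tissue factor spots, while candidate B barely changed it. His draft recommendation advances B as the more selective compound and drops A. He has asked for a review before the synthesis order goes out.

Fibrin formed on immobilised tissue factor (TF) can remain partly FXIIa-dependent in short arterial perfusions. Because collagen alone barely clots, effective FXIIa blockade may remove more fibrin, in absolute terms, on the TF spot. This recommendation could therefore discard the better inhibitor.

Hold the order and rank the candidates primarily on collagen/TF. Tune the coating so that vehicle fibrin appears mostly between four and eight minutes. Alongside each donor's vehicle and candidates, run corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM), and their combination, which should outperform either blocker. Subtract treated from vehicle coverage on each surface, and compare those differences with baselines shown.

If A resembles CTI, its effect is compatible with FXIIa inhibition, and B may simply be weak in blood. Decide selectivity with purified proteases.

The evidence for this pattern is modest and inconsistent across labs, so he should establish it in his own chamber. If CTI has no effect, he should adjust TF before ranking anything.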